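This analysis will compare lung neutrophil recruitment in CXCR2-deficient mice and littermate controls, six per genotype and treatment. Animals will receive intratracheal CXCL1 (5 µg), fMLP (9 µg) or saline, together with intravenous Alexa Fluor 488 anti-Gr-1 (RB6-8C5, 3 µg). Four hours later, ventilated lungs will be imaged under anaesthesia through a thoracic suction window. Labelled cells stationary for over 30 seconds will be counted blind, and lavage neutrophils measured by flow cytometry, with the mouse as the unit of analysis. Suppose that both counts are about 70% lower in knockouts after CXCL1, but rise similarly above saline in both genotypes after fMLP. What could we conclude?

Let's start with what the labelling assumes, which is that a neutrophil carrying antibody still circulates and migrates. RB6-8C5 is also a depleting antibody, and we leave it in for four hours. But depletion usually uses roughly 100 µg or more, and we give 3 µg, a typical imaging dose. Some clearance is possible, but to create our result it would have to remove most responding cells selectively in knockouts given CXCL1. The same antibody is present with fMLP, where both genotypes recruit equally, so that explanation is unlikely.

Next, counting stationary cells comes from venules in tissues such as cremaster, where stopping implies adhesion. Lung capillaries are narrow enough that neutrophils pause mechanically, and Gr-1 also labels some monocytes. CXCR2 knockouts can have altered circulating neutrophil numbers too, so our imaging baseline may differ. However, the saline groups measure that background, and lavage independently shows cells reaching the airspace. A pausing artefact would not produce a matching 70% fall there. We should simply gate lavage cells with markers that don't depend on free Ly6G sites, since the injected antibody can mask them.

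So we can conclude that CXCR2 is required for most CXCL1-driven neutrophil accumulation and airspace entry at four hours, while knockout neutrophils remain able to reach the lung in response to fMLP. We should compare the remaining 30% with saline before calling it CXCR2-independent recruitment. Because the knockout is global, we cannot yet say which cells need the receptor, or whether it acts on marrow release, arrest or transmigration.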